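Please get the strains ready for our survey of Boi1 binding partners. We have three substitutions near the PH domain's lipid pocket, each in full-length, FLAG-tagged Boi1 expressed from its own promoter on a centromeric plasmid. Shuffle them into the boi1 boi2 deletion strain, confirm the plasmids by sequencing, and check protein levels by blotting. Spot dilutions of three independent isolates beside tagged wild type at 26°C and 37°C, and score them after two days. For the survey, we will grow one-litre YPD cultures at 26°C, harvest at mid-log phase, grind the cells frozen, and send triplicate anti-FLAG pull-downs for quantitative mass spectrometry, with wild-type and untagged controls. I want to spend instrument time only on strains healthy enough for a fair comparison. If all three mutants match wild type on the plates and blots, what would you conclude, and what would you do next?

Matching plates and blots would tell me that each mutant accumulates normally and supports growth. They would not show that lipid binding is intact, since a weakened pocket could be covered by Boi1's other contacts at the bud cortex. Nor would they mean that the partners are unchanged, as cells can lose an interaction and still grow well.

Could a sick mutant pass as healthy? A centromeric plasmid can rise in copy number and rescue a weak allele, but that rescue works through extra protein, which my blots should reveal. The shuffle also selects for suppressors, though I doubt three independent isolates would all recover exactly wild-type growth. YPD removes marker selection, but a strain that needs Boi1 to grow keeps selecting for its own plasmid. Two-day spots can hide a small defect, yet a mutant that keeps up at 37°C is unlikely to be badly stressed in mid-log culture at 26°C.

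The FLAG tag adds negative charge, which might matter near acidic membranes, but the wild-type reference carries it too. The antibody resin will catch unrelated yeast proteins, which the untagged control identifies. Extraction dilutes complexes and disrupts membranes, so contacts that depend on lipid could vanish from every sample. That limits what I can infer from an unchanged profile, but it gives me no reason to reject a strain. Likewise, a substitution near the pocket could alter a protein-binding surface, so I would not automatically attribute a lost partner to lost lipid binding.

I would conclude, with reasonable confidence, that all three are healthy enough for a fair comparison, and that differences in their pull-downs are unlikely to reflect sickness or bait abundance. I would grow the litre cultures and send all three in triplicate with the wild-type and untagged controls, as planned.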